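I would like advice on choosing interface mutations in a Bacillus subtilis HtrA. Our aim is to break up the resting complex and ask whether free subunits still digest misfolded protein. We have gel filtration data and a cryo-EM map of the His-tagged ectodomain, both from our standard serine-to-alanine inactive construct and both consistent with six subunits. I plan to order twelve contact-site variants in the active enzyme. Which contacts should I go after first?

Hold the order until you know that the active enzyme has a resting complex to break. Changing the catalytic serine to alanine can make a monomeric HtrA purify mainly as a hexamer. If that happened here, all twelve variants could look like successful disruptions simply because their parent was already a monomer. Nobody knows how widespread this behavior is, but one extra construct will tell you about yours.

First, make the wild-type ectodomain with exactly the tag and boundaries used for the map. Cleaning ligands out of your existing protein is no alternative, since any direct effect of the alanine would remain.

Next, purify the pair under native conditions by nickel affinity and size exclusion, collecting all peaks. Do not assume the active protein will destroy itself. Confirm its length by SDS-PAGE and its activity against β-casein, using 10 µM of each at 37°C.

Then inject both onto a calibrated sizing column at 10, 50 and 200 µM. A peak that moves earlier with load suggests association. Explore about pH 6 to 9 as well, because acid separates some HtrA complexes. Calculate apparent mass over sequence mass, allowing for flexible monomers running a little large, and resolve uncertainty by multi-angle light scattering or ultracentrifugation. Reinject individual peaks to look for slow interconversion. More cryo-EM will not establish the dominant form, as it misses most monomers this small.

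Let the intact, active, substrate-free wild type decide the project. If it matches the mutant, choose contacts from your map, favoring buried ones away from the active site. If it is monomeric, as Gram-positive ectodomains can be, do not fall back on an assumed trimer. Treat the hexamer as mutant-associated and probe it by peptide mass spectrometry, refolding and substrate add-back. Your variants could then test whether assembly on substrate or at the membrane matters. If you cannot obtain intact wild type, regard the starting state as provisional.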